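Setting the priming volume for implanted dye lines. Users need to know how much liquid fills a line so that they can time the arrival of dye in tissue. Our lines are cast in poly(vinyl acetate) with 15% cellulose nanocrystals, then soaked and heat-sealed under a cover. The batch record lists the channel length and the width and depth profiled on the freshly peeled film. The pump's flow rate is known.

Most people would multiply the recorded length, width and depth. For an unpressed film, this can overstate the volume roughly two- to fourfold, because much of the depth disappears during sealing.

1. Make lines about 50 µm wide. At 100 µm, even a pressed channel may close in tissue, making any priming volume meaningless.
2. Keep the dried film on its mold and press it between PTFE sheets for one hour at 90 °C, so that its shape withstands sealing. Find the lowest effective pressure with scraps, and press the cover on its slab.
3. Cool, demold, soak both layers overnight in 20 °C deionized water, and bond for 15 minutes at 50 °C.
4. Section a bonded spare and measure the open area A, since pressing also alters depth. Calculate volume as V = AL for length L, and mean transit time as V/Q for flow Q. Add the tubing separately.
5. Pass air through each line under water, rejecting any with leaks or no outlet bubbles.
6. Time a dye front, and recheck flow after implantation, because long-term evidence is sparse.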